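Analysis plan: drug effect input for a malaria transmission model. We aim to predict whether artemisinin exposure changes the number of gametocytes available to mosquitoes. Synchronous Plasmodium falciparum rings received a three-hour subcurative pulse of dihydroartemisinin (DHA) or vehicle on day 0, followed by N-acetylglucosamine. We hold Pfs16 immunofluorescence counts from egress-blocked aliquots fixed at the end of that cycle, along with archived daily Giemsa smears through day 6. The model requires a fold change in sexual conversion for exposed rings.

The model input will come from the smears. In DHA-exposed rings, Pfs16 positivity can rise within that cycle without a detectable gain in developing gametocytes, which would inflate predicted transmission.

For each arm, percentage conversion will be 100 × day-4 gametocytaemia / day-1 parasitaemia, counting only unmistakable D-shaped or elongated gametocytes. The model will use the treated-to-vehicle ratio of these rates. Because evidence for the staining discrepancy is limited, we will tabulate the Pfs16 ratio alongside. An increase confined to Pfs16 will be labelled unconfirmed and kept out of the model.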